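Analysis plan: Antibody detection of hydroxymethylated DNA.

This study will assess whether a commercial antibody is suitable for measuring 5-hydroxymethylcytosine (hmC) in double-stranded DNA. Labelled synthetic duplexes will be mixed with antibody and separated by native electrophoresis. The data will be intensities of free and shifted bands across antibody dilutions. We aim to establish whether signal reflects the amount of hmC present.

The primary comparison will be hmC/mC against hmC/C, where the notation gives the two cytosines of one CpG. Both carry one hmC, yet an antibody may shift the first clearly and the second hardly at all. Conventional validation against methylated DNA misses this, because mC/mC can remain unbound too.

Secondary probes will be hmC/hmC, mC/mC and C/C in the same sequence, with single-stranded hmC as the positive control. Annealing will use excess unlabelled strand so that free labelled strands cannot imitate duplex binding.

Reactions will contain 0.75 nM probe and a few micromolar nonspecific duplex, with antibody titrations starting from 1:100 and 1:200. After overnight incubation at 4°C and cold electrophoresis, fraction bound will be computed as shifted/(shifted + free).

A reproducible gap in the primary comparison, without appreciable mC/mC binding, will indicate dependence on the opposite strand. In that event, total hmC will be surveyed only after denaturation. Because prior evidence covers just one polyclonal and short probes, conclusions will be restricted to our lot and sequence.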